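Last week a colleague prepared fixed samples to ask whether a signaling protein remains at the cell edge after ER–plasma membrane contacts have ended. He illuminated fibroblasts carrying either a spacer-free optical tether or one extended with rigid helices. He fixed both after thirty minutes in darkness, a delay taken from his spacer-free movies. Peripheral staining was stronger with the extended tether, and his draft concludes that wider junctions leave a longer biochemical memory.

Most people would reuse the short tether's waiting time, reasoning that the dimerizer is identical or that a longer tether lowers effective concentration and releases sooner. Neither argument holds. Extending a rigid spacer speeds contact formation, enlarges the contacts, slows their loss and raises the level at which recovery stalls. The supposed memory could therefore be protein sitting in surviving junctions.

Before making the claim, he should film both constructs under matched light and expression, following recovery with non-activating wavelengths. He should segment the plasma membrane partner and fit area fraction to A(t) = P + (A_peak − P)exp(−k_off·t) with an unconstrained plateau. Each construct needs its own half-time, ln2/k_off, and residual, (P − A₀)/(A_peak − A₀), where A₀ is resting coverage.

Fixation should then be timed from a verified return to baseline. If the extended tether stays elevated in longer recordings, these samples cannot show what happens after contacts end. He can report incomplete recovery over the period observed, but should not call it permanent or treat it as biochemical memory.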